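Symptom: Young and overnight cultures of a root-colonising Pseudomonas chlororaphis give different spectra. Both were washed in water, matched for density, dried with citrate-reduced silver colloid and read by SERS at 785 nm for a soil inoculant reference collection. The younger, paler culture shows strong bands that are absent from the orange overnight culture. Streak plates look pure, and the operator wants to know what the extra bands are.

Compare the whole spectrum with standards of this organism's phenazine pigments, as well as nucleobases, dried on the same colloid. Washing does not exclude secreted compounds, because drying appears to release whatever cells held at harvest. That store need not follow broth colour, so a pale culture could give the stronger pigment signal. Sample early exponential, late exponential and stationary phases at equal density. Check the filtered final wash and supernatant from undried cells plus colloid; bands unique to dried cells support release. The evidence comes from P. aeruginosa and is limited, so establish the timing yourself.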